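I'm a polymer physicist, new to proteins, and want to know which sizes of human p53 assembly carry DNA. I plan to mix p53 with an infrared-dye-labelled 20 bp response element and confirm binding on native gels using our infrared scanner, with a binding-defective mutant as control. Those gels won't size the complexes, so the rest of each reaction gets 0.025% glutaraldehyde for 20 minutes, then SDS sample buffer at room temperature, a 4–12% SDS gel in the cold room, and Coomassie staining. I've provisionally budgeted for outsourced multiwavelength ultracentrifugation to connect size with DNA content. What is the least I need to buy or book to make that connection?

A p53 chain is about 44 kDa and the duplex about 13 kDa, so the SDS gel should separate crosslinked monomers, dimers and tetramers, but mobility alone won't reliably reveal DNA. The DNA is already labelled, though. Could enough survive on that gel to be seen directly?

Glutaraldehyde at 0.025% is about 2.5 mM. It reacts readily with lysines and poorly with duplex DNA, so my first thought is that SDS would release the probe. But crosslinks within and between subunits could hold some protein folded around its DNA. These samples are never boiled and run cold, which favours that retention and keeps a 20 bp duplex paired.

How much must survive? A microgram of tetramer is roughly 6 picomoles, while an infrared scanner detects femtomoles. Even 1% retention would leave about 60 femtomoles in the band, and free probe would run far ahead. I therefore think a readable signal is likely, though not assured. Retention may differ between assemblies, so brightness won't give occupancy, and a dark band won't prove that it never bound DNA. Incomplete crosslinking also means a band gives only a minimum size for its parent assembly.

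Two things could mislead me. Coomassie fluoresces in the near infrared, so the scan must come before fixing and staining. Probe could also be trapped nonspecifically, so I'd run the crosslinked binding-defective mutant alongside. An infrared band that overlays a protein band and is missing from the mutant lane would connect that size with bound DNA.

The least to buy or book is probably nothing. I'd scan the planned SDS gel on the existing scanner, stain it and overlay the images, leaving ultracentrifugation unbooked unless the native gel shows binding and no label survives in SDS.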